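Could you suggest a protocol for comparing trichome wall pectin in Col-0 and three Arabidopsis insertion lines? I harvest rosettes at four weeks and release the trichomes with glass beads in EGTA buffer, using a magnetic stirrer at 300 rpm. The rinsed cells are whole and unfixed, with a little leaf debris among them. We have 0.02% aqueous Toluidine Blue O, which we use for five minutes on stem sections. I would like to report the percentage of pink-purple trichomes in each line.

Plan on an hour in the dye. Five minutes suits sections and vortexed trichomes, but most stirred trichomes are still clear or faint then and turn pink-purple later. Vortexing probably injures cells and lets dye in, although that explanation is unproven. Your section timing could miss most of the pectin-positive cells.

1. Release all four genotypes by stirring at the same speed for the same duration.
2. Combine 20 µL of rinsed suspension with 20 µL of your dye in a closed tube, giving 0.01% (w/v).
3. Incubate for 60 minutes at room temperature in the dark.
4. Before the full comparison, examine Col-0 and your most dissimilar lines at 5, 30, 60 and 120 minutes. Choose a single time at which the stained fraction has stopped rising in all of them. This matters because the hour is a starting point based on qualitative observation. Include vortexed trichomes to confirm that the dye works.
5. Mount in aqueous liquid and classify whole trichomes by brightfield as pink-purple, blue-green, mixed or faint/unstained. Divide each count by all trichomes examined. Both even and speckled pink-purple indicate acidic pectin.

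If many cells remain pale, stain longer before suspecting a mutation or pectin extraction by EGTA. Do not drop the pale cells or score only broken ends, since you could end up comparing damage between lines. Ruthenium Red gives a useful independent check on pectin because the release method does not visibly affect it.

Ignore adhering clumps, which are probably pectin-rich leaf debris. A sucrose gradient would reduce them, but you do not need one, and it will not speed up staining. Finally, you may see no blue-green at all. A little lignin could still be present, so use a permanganate-based lignin stain if that matters to you.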